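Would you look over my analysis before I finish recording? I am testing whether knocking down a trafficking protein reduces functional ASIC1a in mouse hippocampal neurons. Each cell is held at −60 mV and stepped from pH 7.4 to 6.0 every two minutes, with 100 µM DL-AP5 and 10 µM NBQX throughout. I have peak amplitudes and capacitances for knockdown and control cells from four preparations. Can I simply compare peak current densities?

The usual first move is to divide each peak by the cell's capacitance and compare the groups, and that is right for your experiment.

DL-AP5 does need attention when ASIC1a is only partly activated, at roughly pH 6.6–7.2. Its L-isomer enhances the current there, so pure D-AP5 is the proper choice for such work. Your steps go to pH 6.0, where the peak is saturated and this enhancement vanishes. Since peak amplitude is your only readout, you can keep both your solutions and your existing recordings.

Average a few stable responses from each cell and express the result in pA/pF. Apply the same series resistance criteria to both groups, because large currents can produce appreciable voltage errors. Keep the perfusion outlet in a consistent position, and interleave knockdown and control cells on each day. Confirm the current's identity with an ASIC blocker, as you normally would. Then estimate the group difference and its confidence interval, accounting for cells that share a preparation. A lower density after knockdown would support a reduction in functional channels.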